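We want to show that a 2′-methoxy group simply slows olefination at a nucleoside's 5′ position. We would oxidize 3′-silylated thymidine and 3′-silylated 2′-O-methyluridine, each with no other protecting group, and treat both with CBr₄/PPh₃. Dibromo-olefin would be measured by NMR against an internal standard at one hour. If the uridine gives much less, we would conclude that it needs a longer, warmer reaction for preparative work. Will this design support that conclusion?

It will not, as the material balance shows.

1. Starting material ends up as olefin, as precursor that can still react, or as diverted material. Waiting can only draw on the second pool.
2. Measuring olefin alone cannot distinguish the last two pools.
3. Unprotected thymidine can undergo this chemistry. Unprotected 2′-O-methyluridine gives extremely little olefin and a highly polar compound that neither warmth nor time converts. That compound belongs in the third pool.
4. Preparative work therefore needs a route that avoids this loss.

Such a route exists. Benzoylate N3 of the 5′-dimethoxytrityl, 3′-TBDPS nucleoside, detritylate, oxidize with IBX in acetonitrile behind a shield, dry the aldehyde, and add it to cold, premixed CBr₄/PPh₃. Copied whole, it gives about 50–55% over oxidation and olefination.

The benzoyl's role is likely rather than established, so replace your comparison with about 0.1 mmol each of the N3-H and N3-benzoyl uridine alcohols, using identical reagents and crude NMR after each step. If only the benzoyl compound works, credit protection. If both work, omit it. If neither does, check oxidation, moisture, reagents and substrate.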